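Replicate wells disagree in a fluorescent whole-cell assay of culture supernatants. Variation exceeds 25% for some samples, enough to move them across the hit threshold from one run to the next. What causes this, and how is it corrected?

The likeliest cause is uneven delivery of cells or sample, usually from settling, small pipetting volumes or poor mixing. Remix the cell reservoir before each transfer and use generous volumes, such as 50 µL of cells plus 50 µL of supernatant. Reverse pipetting prevents bubbles, which also distort readings.

Next come timing and position. Fast responses make addition order matter, while edge wells evaporate and change temperature sooner. Equilibrate everything, read at a fixed interval after addition, preferably at the plateau, and fill the perimeter with buffer.

If the same samples always scatter, suspect residual producer cells or a concentration on the steep part of the response curve. Clarify them again and test twofold dilutions. Match their pH and subtract cell-free blanks too, since acidity and medium fluorescence can shift results between runs.

To separate these causes, run one plate of fluorescein alone and another of cells with a single half-active sample throughout. Scatter with dye implicates pipetting or the reader, gradients suggest timing or position, and random scatter only with cells suggests clumping.

For screening, harvest cells at a consistent OD, distribute triplicates across the plate and normalise to that plate's controls. Aim for a CV below 10 to 15% and Z′ above 0.5, and decide borderline hits by retesting independent cultures.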